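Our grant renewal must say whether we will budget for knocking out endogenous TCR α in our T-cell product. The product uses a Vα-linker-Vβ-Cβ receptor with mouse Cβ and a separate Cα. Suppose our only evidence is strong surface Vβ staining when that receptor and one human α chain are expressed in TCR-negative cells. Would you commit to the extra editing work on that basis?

Repeat the test with and without full-length human β from another Vβ family before budgeting. It can remove most pairing with human α, so your assay may exaggerate the need for editing. Use parental α and a CDR3α-silenced receptor that reaches the surface with Cα but binds no multimer, so that restored binding identifies Vα replacement. Then check binding and function in primary T cells overexpressing parental α, against a Cα background, because competition can hide active hybrids. Make the editing budget conditional on those results, and try a Vα-linker disulfide first if mispairing persists.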